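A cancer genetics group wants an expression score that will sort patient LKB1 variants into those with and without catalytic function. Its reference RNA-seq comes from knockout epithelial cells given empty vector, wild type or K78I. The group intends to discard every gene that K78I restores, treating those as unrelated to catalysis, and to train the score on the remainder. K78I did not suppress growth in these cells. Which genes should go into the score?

The choice follows from how a gene's expression arises. Write its log expression as B + S + f(a). Here B is the knockout baseline, S is the contribution of the protein as a scaffold, and f(a) is the response to activity a, with f(0) = 0 and wild type at a = 1.

Empty vector gives B alone. Subtracting it and scaling to wild type gives the rescue fraction:

R = (mutant − vector)/(wild type − vector) = (S + f(a))/(S + f(1)).

R isolates scaffolding only if the catalytic term vanishes. For K78I, a is reportedly about 0.1, varying with substrate and expression. If the response saturates early, f(0.1) approaches f(1), and R approaches one even with no scaffolding at all.

Each phenotype has its own curve. K78I can thus restore transcription and anti-PD-1 sensitivity while appearing null for tumor growth. The proposed filter would discard the very genes that best distinguish a little activity from none.

Setting a to zero requires an inactive allele, which leads to these steps.

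1. Add D194A to the reference panel at matched protein levels. Expect a broadly knockout-like profile.

2. Compare phospho-SIK or phospho-AMPK with vector for every allele. Dilute wild-type lysate into knockout lysate to confirm detection below 10%.

3. Verify that D194A localizes and binds partners normally, since the derivation assumes that S is preserved.

4. Calculate R for both mutants, using genes that wild type clearly changes.

5. Keep genes restored by K78I but not D194A as reporters of low activity. Keep those restored by neither as a separate set that probably needs more. Exclude those restored by both.

These thresholds are inferred and have not been titrated. The score should therefore assign broad categories, checked against each variant's substrate phosphorylation, and should never be reported as percent enzyme activity.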